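Canola seedlings with a known resistance gene are used to identify blackleg fungi that can defeat it. Some plant backgrounds, however, weaken the resistance by an unknown mechanism. Large lesions then get attributed to the fungus, although the choice of plant is responsible.

Similarly, RNA profiles are used to follow chemotherapy damage in cultured cells. Resident Mycoplasma bacteria can somehow replace the normal smear with crisp bands, which get attributed to the cell's own enzymes. Both errors come from assuming that the host material adds nothing.

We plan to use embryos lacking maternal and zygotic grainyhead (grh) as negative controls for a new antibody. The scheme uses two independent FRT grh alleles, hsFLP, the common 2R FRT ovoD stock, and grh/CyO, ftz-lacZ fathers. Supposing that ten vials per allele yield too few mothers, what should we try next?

The cases match in pattern, though not in mechanism.

| Trusted material | Its contribution | Wrongly blamed |
|---|---|---|
| Canola line | Weak resistance | The fungus |
| Cell stock | Infection | Cellular enzymes |
| 2R ovoD stock | Lethality over grh | Our alleles or husbandry |

The ovoD transgene probably disrupts grh itself, so more vials will not help, and unlike an infection it cannot be cleared. Change the partner chromosome. Heat-shock hsFLP/+; FRT42D grh/FRT42D ubi-GFP larvae, mate the resulting females to fathers without GFP, and hand-pick GFP-negative embryos before fixation.

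Missing lacZ stripes will not prove that an embryo is null, because the reporter may go undetected without maternal grh. If far fewer than half stain, validate another marker before calling any antibody signal nonspecific.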